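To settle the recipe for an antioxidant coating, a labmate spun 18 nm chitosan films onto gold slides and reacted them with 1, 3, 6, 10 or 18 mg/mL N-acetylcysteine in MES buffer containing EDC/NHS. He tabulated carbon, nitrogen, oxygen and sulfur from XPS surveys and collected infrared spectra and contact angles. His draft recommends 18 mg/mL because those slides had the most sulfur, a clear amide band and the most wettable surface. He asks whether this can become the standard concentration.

Picking the most sulfur-rich slide could make a recipe that strips the coating our standard. Excess thiol appears to push adsorbed chitosan off gold and bind there itself. His supporting evidence cannot exclude this. EDC/NHS alone can raise nitrogen, strengthen amide-region absorption and lower the contact angle, which may keep falling as a film deteriorates. I recommend the following revision.

1. Repeat the series with buffer-only, EDC/NHS-only and thiol-only controls, the last to help distinguish adsorption from grafting. Check that each complete mixture is near pH 6.5, since acid dissolves chitosan.

2. Obtain dry thicknesses by ellipsometry. A value under the buffer-only control means lost film. A value under only the EDC/NHS control may just mean fewer EDC adducts.

3. Put Au 4f into the XPS table. An intact layer should show no more than roughly half a percent gold. More gold on a thinner film signals detachment.

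4. Record detailed S 2p spectra. Fit gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or residual MES at 168–169 eV.

5. Discard every condition with either film loss or thiolate. This is the decisive step. Thinning and gold exposure begin before thiolate becomes measurable, so a slide can fail with no 162 eV peak. Do not calculate substitution for failed slides, even with thiolate removed, because the remaining sulfur may not be on the polymer.

6. For the survivors, calculate total sulfur × the 164 eV area fraction. Take the lowest concentration at which the product levels off.

7. Age that coating under working conditions, for example for a week in phosphate-buffered saline at 37 °C, and verify that both thickness and thiol remain.

Displacement is an interpretation rather than a direct observation, and sulfur on sound films may be barely detectable. Replicate slides will show whether the onset of damage and the plateau are reproducible.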